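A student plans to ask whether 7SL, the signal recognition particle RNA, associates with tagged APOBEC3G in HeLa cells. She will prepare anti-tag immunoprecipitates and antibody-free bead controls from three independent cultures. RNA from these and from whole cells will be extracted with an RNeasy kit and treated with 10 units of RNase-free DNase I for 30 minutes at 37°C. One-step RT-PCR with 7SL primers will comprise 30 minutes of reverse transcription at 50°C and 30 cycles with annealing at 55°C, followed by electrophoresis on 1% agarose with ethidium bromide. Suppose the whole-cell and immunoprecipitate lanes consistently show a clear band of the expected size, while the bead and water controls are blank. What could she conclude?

If the apparent association proved wrong despite clean controls, one candidate would be DNA. The 7SL genes lack introns and have many related genomic copies, so a DNA product could match the expected size, and no reaction omits reverse transcriptase. However, enough DNA would have to survive both RNeasy purification and 10 units of DNase for 30 minutes to give a clear band at 30 cycles. In the immunoprecipitate, it would also have to survive washing and be consistently absent from the bead control. The blank water lane argues against reagent contamination. By contrast, 7SL RNA is very abundant and, at about 300 nucleotides, is retained by the column. DNA is therefore an unlikely explanation, and a reaction without reverse transcriptase would be a simple confirmation.

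A second candidate is the antibody, which the bare beads cannot test. It would have to capture 7SL or the signal recognition particle independently of APOBEC3G. Abundant RNAs can stick to immunoprecipitates, but the blank beads show that general carryover is low, and an anti-tag antibody has no particular reason to bind this particle. Capture through APOBEC3G, an avid RNA-binding protein, is considerably likelier. An anti-tag precipitation from cells lacking the tagged protein would close that gap.

A third possibility is that protein and RNA meet only after lysis. This cannot be excluded without crosslinking or a mixing experiment, although both are cytoplasmic and have ample opportunity to meet beforehand. It limits the wording of the claim without undermining the co-precipitation.

She could reasonably conclude that 7SL RNA is present in the cells and co-precipitates with tagged APOBEC3G, supporting an association between them. The endpoint bands do not establish direct binding, preference for 7SL over other RNAs, or the fraction of 7SL bound.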